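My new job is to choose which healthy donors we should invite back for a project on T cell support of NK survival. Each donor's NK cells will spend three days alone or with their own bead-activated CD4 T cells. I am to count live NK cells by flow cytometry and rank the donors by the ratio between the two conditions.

A hasty ranking would undercount NK cells in mixed wells. Roughly 5–40% become CD3-positive there, and many become CD4-dim, so a CD3−CD4− gate would make survivors look lost. Whether regating would reorder our donors is untested, but a dye clearly distinguishes NK cells from T cells.

I will verify NK purity, label with 5 µM CFSE for 10 minutes at room temperature, and wash before mixing. Setting aside CD4-bright events as suspected doublets or contaminants, I will rank on counts of live, CFSE-positive singlets, including the CD3-positive and CD4-dim ones.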